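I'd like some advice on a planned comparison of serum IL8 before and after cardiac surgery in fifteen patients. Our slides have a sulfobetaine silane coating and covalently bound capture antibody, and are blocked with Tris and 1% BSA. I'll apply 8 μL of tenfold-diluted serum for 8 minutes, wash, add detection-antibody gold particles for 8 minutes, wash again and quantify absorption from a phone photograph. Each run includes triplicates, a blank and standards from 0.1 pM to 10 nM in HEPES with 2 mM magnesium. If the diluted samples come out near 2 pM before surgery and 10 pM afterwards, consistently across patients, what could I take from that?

Your standards are in buffer, so the question is whether serum could create that difference. Tenfold dilution, the sulfobetaine coating and blocking all limit interference, and each patient serves as their own control. A proportional loss of capture would largely cancel in the ratio, while a steady background would make the rise look smaller. To produce a false rise, surgery would have to change the interference substantially in nearly everyone, which is much less likely than the IL8 release expected after cardiac surgery.

Pairing does not protect the absolute values. Both readings are within your standard range and correspond to 20 and 100 pM in neat serum, or roughly 170 and 840 pg/mL. That baseline is high against usual healthy values of under a few tens of pg/mL, so check against standards in 10% IL8-depleted serum before quoting concentrations.

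You could conclude that serum IL8 rises consistently after surgery, by about fivefold as measured in this assay, and support that with a paired test on the log values.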